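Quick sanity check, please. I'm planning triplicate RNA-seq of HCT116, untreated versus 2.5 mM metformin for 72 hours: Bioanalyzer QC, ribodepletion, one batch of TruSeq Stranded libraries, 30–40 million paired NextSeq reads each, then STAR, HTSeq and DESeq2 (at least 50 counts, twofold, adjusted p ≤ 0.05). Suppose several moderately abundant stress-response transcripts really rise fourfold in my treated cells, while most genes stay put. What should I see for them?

RNA-seq counts fragments roughly in proportion to each transcript's share of the library, and DESeq2 then scales the samples on the assumption that most genes don't change. That holds in your scenario, so a real fourfold rise should give about four times the normalised counts. With 30–40 million read pairs, even allowing for the intronic and noncoding reads that come with ribodepletion, a moderately abundant transcript should have roughly hundreds to thousands of counts.

Could library preparation or counting distort that? GC content, length and mappability do affect how efficiently a gene is measured, but you're comparing each gene with itself, using quality-checked RNA, one library batch and one pipeline. Those biases largely cancel in the ratio. As for noise, 500 counts carry a sampling error of about 4–5%, and cell line replicates might vary by roughly 10–20%. Both are tiny beside a fourfold change, which would have to be halved to miss your cutoff. Three replicates per group give ample power for an effect that large.

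So you should see those transcripts called clearly upregulated, with **log2 fold changes near 2**, roughly 1.7–2.3, and adjusted p values well below 0.05. A gene at 500 normalised counts in untreated cells would come out near 2,000 with metformin, comfortably passing all three filters, while most other genes cluster around a log2 fold change of zero.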